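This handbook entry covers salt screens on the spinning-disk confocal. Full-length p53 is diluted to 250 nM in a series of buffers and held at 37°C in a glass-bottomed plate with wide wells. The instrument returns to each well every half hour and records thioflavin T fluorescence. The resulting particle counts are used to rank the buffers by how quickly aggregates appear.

1. Begin with 1 µM thioflavin T. This reveals individual p53 aggregates with little effect on assembly. Plate-reader doses of 10 to 20 µM can suppress their formation, whichever microscope is watching, and make a buffer seem protective.

2. Validate the dose before screening, because support for it comes from one protein at pH 7.2 and 37°C. Incubate wells with 0, 0.5, 1, 5 and 10 µM dye, and repeat this at both ends of the salt range.

3. Adjust those wells to a common dye level at the endpoint, since unequal staining can conceal inhibition. Select the lowest dose that is detectable live and leaves counts, areas and intensities like those of the undyed incubation.

4. Rescue dim images by averaging around 50 exposures of 50 ms and applying a bandpass filter. Extra dye risks changing the ranking itself.

5. Keep 30 µL droplets clear of the walls, seal and humidify the plate, and image in place. Sticky aggregates are easily lost in transfers.

6. Set the screen's length from a pilot lasting up to 72 hours, because differences can emerge slowly.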